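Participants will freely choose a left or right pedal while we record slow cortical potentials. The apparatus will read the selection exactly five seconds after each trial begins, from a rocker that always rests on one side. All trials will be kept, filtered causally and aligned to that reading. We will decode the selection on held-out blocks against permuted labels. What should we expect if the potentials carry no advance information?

Review: Filtering might be thought to leak later activity backward, but causal filters cannot. The design also resembles those in which a persistent signal earns undue credit through alignment to an outcome. That requires the subject's own act to select the epochs. With self-timed events, uneventful stretches drop out, and accuracy ramps up over the relaxation time even without forecasting power.

Here the clock selects the epochs. One second before the reading is always four seconds after the start, and no trial is omitted, so every window could be specified in advance. Uninformative potentials should therefore give chance accuracy, and a reliable rise would be real prediction of the recorded selection. Proceed with the aligned analysis and permutation test.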